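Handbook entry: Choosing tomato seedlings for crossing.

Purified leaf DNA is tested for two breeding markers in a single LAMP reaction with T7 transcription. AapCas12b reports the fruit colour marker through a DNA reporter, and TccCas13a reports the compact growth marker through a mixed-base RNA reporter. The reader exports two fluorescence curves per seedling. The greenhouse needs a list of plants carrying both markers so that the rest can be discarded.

Test abundant colour-marker target alone in the complete mixture before selecting plants.

1. Compare its RNA channel with a no-target reaction. Activated AapCas12b can cut mixed-base RNA, making one marker look like two. Blanks leave it inactive, and laboratories' results vary.
2. If that channel stays at baseline, select normally, because the signals are independent.
3. If it rises, retest growth markers using HheCas13a and poly(U), which AapCas12b spares. First screen primers and guides and verify one-pot signal, because HheCas13a sometimes gives none.
4. After such a rise, reserve TccCas13a for an internal control, because its signal is ambiguous.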